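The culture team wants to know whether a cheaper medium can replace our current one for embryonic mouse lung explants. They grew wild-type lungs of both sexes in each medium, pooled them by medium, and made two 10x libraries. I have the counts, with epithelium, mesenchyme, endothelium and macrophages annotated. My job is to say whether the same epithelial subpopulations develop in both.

I could wrongly reject a good medium if the epithelium separates because of library preparation. Filtering mitochondrial, ribosomal, sex and dissociation genes won't rule that out, since Cmss1 and Cdk8 can climb in every cell type of one library and belong to none of those categories.

First, I'll extend my usual list with Cmss1, Cdk8, Gm42418 and Malat1, verifying the names in our reference. These lungs carry no transgene, so I have nothing to add on that account.

Second, and most important, I'll hold off on subsetting. I'll calculate the log2 fold change between libraries within each of the four lineages and collect genes above 1 in all four or below −1 in all four. Macrophages and epithelium have little in common, so a shared shift makes me wonder about their shared library.

Third, I'll inspect that collection. Medium bathes every cell, so a coordinated change such as cholesterol synthesis could be real and stays in. A few genes with no functional connection join the exclusions.

Fourth, I'll select 3,000 variable genes in the epithelium, subtract the exclusions, and take the top 2,000 remaining into scaling and PCA. The count matrix stays whole.

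Fifth, I'll repeat the clustering without exclusions and compare loadings, markers and library proportions. Suspicion of these particular genes is observational, and they may be quiet in explants. I'll believe a subpopulation that persists with coherent markers, and I'll question the suspects if they turn up in differential expression.

Sixth, I'll use Xist and Y-linked counts to check that any medium-specific cluster contains both sexes. If it has only one, with stress markers like Cdkn1a and Fkbp5 echoed in another lineage, one badly handled lung could explain it. I would consider dropping those cells and would record doing so.

My report will say that firmly attributing any remaining difference to the medium takes replicate libraries.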